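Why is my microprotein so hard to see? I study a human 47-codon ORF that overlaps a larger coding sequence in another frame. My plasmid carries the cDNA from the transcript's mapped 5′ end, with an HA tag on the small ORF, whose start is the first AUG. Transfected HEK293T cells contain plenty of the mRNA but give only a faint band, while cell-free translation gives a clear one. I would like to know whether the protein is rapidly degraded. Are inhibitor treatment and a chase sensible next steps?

Yes, they are. Construct design would be the first suspect if you had cloned an internal ORF with just its Kozak context. Losing the native upstream sequence can let ribosomes pass the start codon, particularly after plasmid transfection, so that poor synthesis looks like instability. Your insert begins at the mapped 5′ end, however, so there is nothing to restore, and it has no earlier AUGs to remove. Go ahead and test turnover.

1. Make sure the blot retains small proteins. Use a Tris-tricine gel, a 0.2 µm membrane and a short transfer, with your cell-free product as a size marker.

2. Transfect a start-codon mutant alongside your plasmid. The faint band should be missing from that lane if it is your microprotein.

3. Split one transfected culture so that all wells begin with similar expression. Treat them for about four hours with vehicle, 10 µM MG132 to inhibit proteasomes, or 100 nM bafilomycin A1 to inhibit lysosomal degradation.

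4. Lyse directly in SDS buffer and load equal amounts. Probe for HA, and confirm that the drugs worked by probing for ubiquitin conjugates and LC3-II. Measure construct mRNA too, since inhibitors can alter transcription from plasmids.

5. In separate wells, add 100 µg/mL cycloheximide and collect samples at 0, 15, 30, 60, 120 and 240 minutes. Load enough to put the first band well above background. Run a parallel chase with whichever inhibitor increased the signal.

6. Normalize to total protein and plot the natural logarithm of the remaining fraction against time. If the plot is straight with slope −k, the half-life is 0.693/k. Repeat with independent transfections.

Rapid loss that an inhibitor slows supports degradation through that pathway. If the band stays faint but steady, look next at low synthesis, secretion or poor recovery.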